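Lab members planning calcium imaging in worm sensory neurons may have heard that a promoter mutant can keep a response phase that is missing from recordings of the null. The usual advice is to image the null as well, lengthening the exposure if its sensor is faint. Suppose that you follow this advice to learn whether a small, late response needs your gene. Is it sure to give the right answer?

No. A null is your best bet, but longer exposures have not been shown to recover a small rise. The disagreement is known for tax-2 in AFD responding to CO2, probably because the promoter allele retains some function. For other genes, check.

1. Cross one sensor into both mutants and genotype dim animals, because picking bright ones may discard nulls.
2. Record 10–20 animals per genotype over several days, with wild type at each mutant's settings, so that comparisons are fair.
3. Calculate (Rf − R0)/R0 for each phase, where R0 and Rf are the YFP/CFP ratios before and during it. Averaging can cancel opposing phases.
4. If a phase vanishes, image all genotypes together, adding wild type dimmed to the null's signal at the same exposure. This tests whether you could have seen it.
5. If that control loses the phase, first try a brighter sensor on a promoter independent of the gene.
6. Once the control shows the phase, accept the loss as biological. Follow with cell-specific rescue, since background or other neurons could be responsible.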